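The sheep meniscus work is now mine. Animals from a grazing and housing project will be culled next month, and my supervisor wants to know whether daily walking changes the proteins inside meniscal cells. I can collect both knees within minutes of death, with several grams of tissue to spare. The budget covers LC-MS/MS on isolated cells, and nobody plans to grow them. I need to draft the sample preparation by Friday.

What worries me is the night in collagenase. Cartilage cells change their proteome during live isolation, and meniscal cells may too, obscuring any effect of walking. Speed and translation blockers would leave protein breakdown and signaling active. I should therefore stop the cells at dissection.

I will immerse 1.5 g of small pieces in 0.1% paraformaldehyde at 4°C for 2 hours, then rinse with PBS. Digestion follows at 37°C, with an hour in 0.1% pronase and a night shaking in 0.1% type I collagenase. After straining and washing, I will extract in 5% SDS and prepare peptides on S-Traps. Cartilage fixed this gently still gives up its cells and yields some 7,000 quantifiable proteins, but stronger fixative might compromise that.

I cannot assume meniscus behaves identically, so it needs its own pilot. Using several spare knees, I will fix matched halves before or after digestion and compare cell yield, protein counts and HMOX1. If early fixation does not give much lower HMOX1, I will try finer pieces to improve penetration.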